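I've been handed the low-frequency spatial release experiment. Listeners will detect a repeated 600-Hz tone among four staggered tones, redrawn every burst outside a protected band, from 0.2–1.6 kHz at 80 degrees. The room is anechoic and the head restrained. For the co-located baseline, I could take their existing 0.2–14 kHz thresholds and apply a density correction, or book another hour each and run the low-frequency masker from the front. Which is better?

Reflections would ordinarily be my first concern, but the anechoic room disposes of them.

What bothers me is calculating a baseline across a change in how tightly the competitors cluster around the target. An energy correction covers how much they overlap it. It says nothing about whether the target still stands apart, and losing that probably matters much more.

Many of these listeners will hardly be masked by the broad range. Adding 4 dB or so would leave my baseline far too low, and subtracting the separated threshold would give too little release. I might declare timing cues nearly useless when they were helping enormously.

I'll book the hour. Squeezing this masker into three octaves around the signal can lift co-located thresholds by about 20 dB, to on-frequency levels, without touching the protected band. Release can then reach some 30 dB where the broad masker allows only a few. I'll start the frontal tracks an extra 20 dB up, interleave both ranges at both positions, and subtract only within a range. I'll also measure each person in quiet, so that I can see who had no masking to be released from.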